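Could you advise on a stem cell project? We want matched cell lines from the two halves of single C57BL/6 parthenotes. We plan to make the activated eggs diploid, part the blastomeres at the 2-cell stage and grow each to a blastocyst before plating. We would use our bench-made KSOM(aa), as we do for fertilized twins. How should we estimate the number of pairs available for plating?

A quick estimate from your fertilized twins could promise far too many pairs. Parthenote halves form blastocysts erratically in home-made KSOM(aa) that suits both fertilized halves and intact parthenotes. The cause is unknown, and the finding comes from B6C3F1, so test your strain.

Begin with a commercial single-step human IVF medium. Share one activation batch between it and yours, keeping sisters in the same medium and including intact parthenotes. Count pairs producing two blastocysts. Switch unless yours does equally well, and budget from that yield, allowing for activation, splitting and derivation losses.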